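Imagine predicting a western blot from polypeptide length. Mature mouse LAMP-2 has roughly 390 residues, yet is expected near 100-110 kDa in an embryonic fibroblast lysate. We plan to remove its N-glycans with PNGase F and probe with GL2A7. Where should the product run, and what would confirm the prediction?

Most people calculate 390 × 0.11 ≈ 43 kDa, add something for O-glycans and look there. This assumes that detection survives digestion, but GL2A7's fibroblast signal vanishes. Labs report differing outcomes, so test that assumption.

A blank could also reflect failed blotting, so include an identically handled, enzyme-free aliquot. It cannot demonstrate digestion, so probe both aliquots for LAMP-1 with C54H11. A positive mock and shifted LAMP-1 therefore narrow any blank to digested LAMP-2. Given that pattern, try an antibody validated on deglycosylated LAMP-2.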